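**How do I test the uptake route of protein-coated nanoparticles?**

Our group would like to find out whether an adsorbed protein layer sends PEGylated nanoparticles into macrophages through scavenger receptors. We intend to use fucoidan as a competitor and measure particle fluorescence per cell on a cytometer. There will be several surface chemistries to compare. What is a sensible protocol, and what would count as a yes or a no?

**Best answer**

Most people add fucoidan to the coated-particle assay and take an unchanged signal as a no. The flaw is that fucoidan can also push uptake upward. At high doses it increases uptake of bare PEG-b-PPS polymersomes by serum-free RAW 264.7 macrophages, through an unknown mechanism. That is known for one supplier's fucoidan, so find out what happens with your own cells, material and reagent.

1. For every chemistry, prepare four conditions side by side: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. Include cells alone for background.
2. Use washed cells in serum-free medium to keep serum proteins off the bare particles.
3. Pretreat for 30 minutes with vehicle or fucoidan, for which 2.5 mg/mL is a workable dose. Follow with particles for 2 hours, keeping both steps at 37 °C.
4. Measure median fluorescence and subtract the cell-only value.
5. Check viability and surface SR-A1 at your dose.
6. Titrate fucoidan with bare particles at each concentration. A low-dose negative says little, since in the polymersome system 0.25 and 0.025 mg/mL fail to inhibit coated uptake.

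Then look at the bare response first.

| Bare uptake | Coated uptake | Interpretation |
|---|---|---|
| Rises | Falls | A coating-dependent, fucoidan-sensitive route is supported. |
| Rises | Stays flat or rises | Receptor involvement remains unresolved. |
| Stays flat | Any response | This problem is not evident, so read the competition normally. |
| Falls | Falls | The inhibition cannot be credited to the coating alone. |

The second row is the one most easily mistaken for a no. Stimulation could be offsetting blockade, though that has not been demonstrated. Even the first row does not identify a particular receptor. Start with the four conditions, and follow a supportive or unresolved result with a specific test, such as knockdown or a blocking antibody.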